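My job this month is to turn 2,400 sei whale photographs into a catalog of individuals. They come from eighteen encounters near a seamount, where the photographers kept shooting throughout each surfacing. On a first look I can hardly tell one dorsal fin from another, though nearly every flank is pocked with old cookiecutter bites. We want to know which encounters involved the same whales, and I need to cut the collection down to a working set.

With fins this similar, the pockmarks will have to carry the matching. Being concave, they can look plainer to the eye on an approaching or departing whale, so borrowing the broadside rule from fin work could leave me cataloging one animal twice.

I will save whatever shows usable detail, however distant or angled, with or without a fin, and pick each flank's best image at every available angle. Focus and contrast determine its quality. Angle and fin visibility go in separate columns, used for fins only. No best angle has been established, so I will watch where familiar scars fade across a sequence.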